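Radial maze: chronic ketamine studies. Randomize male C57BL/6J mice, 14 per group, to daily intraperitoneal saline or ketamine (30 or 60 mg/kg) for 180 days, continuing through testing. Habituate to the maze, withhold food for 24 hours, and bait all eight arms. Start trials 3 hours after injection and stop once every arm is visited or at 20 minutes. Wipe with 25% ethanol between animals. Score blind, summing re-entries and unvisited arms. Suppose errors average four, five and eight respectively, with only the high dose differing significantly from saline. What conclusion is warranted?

Daily ketamine at 60 mg/kg impaired spatial working memory performance, doubling errors from four to eight. No impairment was detected at 30 mg/kg, although 14 mice per group cannot exclude a small effect.

Because unvisited arms count as errors, a mouse too sedated or unsteady to get round could score badly with its memory intact. That would require a substantial motor deficit at the time of testing. However, ketamine's half-life in mice is roughly 15 to 30 minutes, and ataxia at these subanaesthetic doses resolves within about an hour. Trials begin some six or more half-lives after injection, and daily dosing will not cause the drug to accumulate. Twenty minutes is also generous for a maze that a hungry, habituated mouse can cover in a few minutes, so moderate slowness would add no errors. Impaired movement is therefore an unlikely explanation.

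Randomization, blind scoring and identical fasting and cleaning support attributing the difference to ketamine. Since dosing continued through testing, the conclusion applies to mice under ongoing chronic treatment.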